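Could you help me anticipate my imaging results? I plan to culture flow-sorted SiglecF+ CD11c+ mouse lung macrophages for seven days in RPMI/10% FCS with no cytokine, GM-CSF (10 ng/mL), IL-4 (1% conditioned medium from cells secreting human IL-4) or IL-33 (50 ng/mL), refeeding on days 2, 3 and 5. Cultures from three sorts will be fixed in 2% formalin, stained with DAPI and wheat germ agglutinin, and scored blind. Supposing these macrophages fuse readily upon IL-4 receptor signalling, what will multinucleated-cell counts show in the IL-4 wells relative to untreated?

IL-4 must bind IL-4Rα to trigger the STAT6 signalling that promotes fusion, and that binding is species-specific. Human IL-4 does not appreciably activate the mouse receptor. You might wonder whether 1% conditioned medium is too dilute, but adding more would not help, and neither would refeeding.

Expect multinucleated-cell counts in the IL-4 wells to be about the same as in untreated wells, even though these macrophages can fuse readily. That negative result would say nothing about their IL-4 responsiveness. Use recombinant mouse IL-4 at roughly 10–20 ng/mL, and confirm activity by staining for phospho-STAT6 after 15–30 minutes. With the mouse cytokine, counts should rise clearly above untreated.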